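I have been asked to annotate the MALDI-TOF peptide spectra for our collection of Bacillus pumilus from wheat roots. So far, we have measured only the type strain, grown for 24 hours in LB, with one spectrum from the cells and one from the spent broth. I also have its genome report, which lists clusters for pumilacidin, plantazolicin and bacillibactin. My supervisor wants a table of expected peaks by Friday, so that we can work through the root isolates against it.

What catches my eye is that the whole table would rest on the type strain. Bacillus type and laboratory strains can carry a signature lipopeptide's cluster without making detectable product, and this one can lack pumilacidin. If I copy the genome report, I risk forcing that name onto unrelated peaks. Each product stays a candidate until measurements of this exact strain support it.

I therefore need a confirmed pumilacidin producer, processed alongside the type strain and several root isolates. I will grow them on LB, tryptic soy and glucose–glutamate production medium, sampling from about 8 to 72 hours.

I will extract cell surfaces with 50% acetonitrile containing 0.1% trifluoroacetic acid and spot supernatants separately. Both get cyano-hydroxycinnamic acid matrix and a positive reflector scan covering at least m/z 800–3500.

Pumilacidins stay mainly on cells, so the surface extract is where I will judge their 14 Da ladder, around 1050–1150. I will look there for plantazolicin too, near 1336.5, which this strain shows well from LB or tryptic soy agar. The broth is more likely to show bacillibactin at 883.4, 905.4 and 921.4. That compound is too widespread to identify a species.

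Before naming a peak, I will check medium blanks, sodium and potassium adducts 22 and 38 Da above the protonated ion, and fragmentation. Anything unmatched stays unassigned.

If the ladder is missing, I will verify that the producer shows it and confirm my strain's identity by protein fingerprinting. If both pass, and no medium, time or fraction reveals it, my entry will read "not detected under these conditions." I cannot exclude traces or give a cause. Few strains per species have been characterized, so the root isolates will each need their own measured peak list.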